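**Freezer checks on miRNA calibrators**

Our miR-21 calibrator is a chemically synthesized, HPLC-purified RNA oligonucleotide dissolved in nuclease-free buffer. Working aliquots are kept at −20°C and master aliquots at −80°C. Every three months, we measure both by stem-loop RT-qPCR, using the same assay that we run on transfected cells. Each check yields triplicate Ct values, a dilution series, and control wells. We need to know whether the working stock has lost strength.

A stem-loop assay responds both to mature miRNA and to DNA encoding its precursor. Because the DNA response largely depends on reverse transcription, cell extracts containing plasmid need DNase even when no-RT wells are clean. This calibrator is made chemically, without plasmid or genomic DNA, so its Ct values can be read directly.

1. Thaw one working and one master aliquot on ice to limit degradation. Omit DNase, since there is no template DNA to digest.
2. Prepare a tenfold dilution series from the master, so that you can establish the linear range and efficiency.
3. Dilute the working aliquot into that range and reverse transcribe it in triplicate alongside the series, so that all share the same conditions.
4. Include water and no-RT controls to check for contamination introduced at the bench.
5. Fit Ct = m × log10(amount) + b, then calculate the working amount as 10^((Ct − b)/m). Dividing by the expected amount gives the fraction remaining.
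6. Replace the stock if the loss exceeds normal run-to-run variation, because a weakened calibrator makes unknowns read high.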